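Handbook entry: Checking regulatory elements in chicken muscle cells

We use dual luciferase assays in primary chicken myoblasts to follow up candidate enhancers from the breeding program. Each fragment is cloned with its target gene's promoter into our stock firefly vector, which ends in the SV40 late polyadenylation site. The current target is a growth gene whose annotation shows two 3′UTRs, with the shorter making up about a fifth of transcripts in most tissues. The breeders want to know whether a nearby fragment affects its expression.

The scarce short isoform suggests a weak proximal polyadenylation site. An enhancer could raise output by improving cleavage there, but SV40 already processes nearly every transcript and would hide that gain. Evidence for this mechanism is narrow, so test whether it applies in chicken.

1. Build native-promoter reporters ending in SV40, without (A) and with (B) the fragment. B/A estimates the transcriptional effect.
2. Replace SV40 completely with about 100 base pairs around the proximal site to make C and D, respectively. This is the essential step, because it leaves room for cleavage to improve. Keep the flanking processing elements, but omit the remaining UTR, which affects stability.
3. Transfect equimolar amounts, normalize, and calculate (D/B)/(C/A) for processing. Report D/C too, since a falling B inflates that ratio.
4. Confirm reduced read-through with unchanged mRNA stability and start site, because light output alone cannot establish cleavage.
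5. Perturb the genomic enhancer and measure isoforms alongside total mRNA, both at rest and with its transcription factors activated. Isoforms can shift while the total holds steady.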